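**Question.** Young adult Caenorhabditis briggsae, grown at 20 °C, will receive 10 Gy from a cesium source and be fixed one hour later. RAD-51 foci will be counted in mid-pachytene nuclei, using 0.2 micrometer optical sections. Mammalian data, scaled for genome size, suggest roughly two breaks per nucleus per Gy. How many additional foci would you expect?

**Model answer.** Multiplication gives 20, but uses a rate from a different class of cell. Doing so assumes the very resemblance that is in question. Vacuole membranes, for example, are light in familiar plants but denser in Salicornia, so the standard density cut misses most of them.

Here the mammalian rate may well predict too many foci, making sound staining look faulty. In the related C. elegans, the gain at one hour can be about 0.7 per Gy, a third of the standard expectation, for unknown reasons. Totals are near 12 at 10 Gy and 25 at 30 Gy.

I would tentatively expect seven extra foci. Since the species differs, and even C. elegans results are mixed across laboratories, I would check at 0, 10, 20, 30 and 45 Gy. Later doses should follow those counts, staying well below 60 Gy, where C. elegans foci change their chromosomal distribution.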